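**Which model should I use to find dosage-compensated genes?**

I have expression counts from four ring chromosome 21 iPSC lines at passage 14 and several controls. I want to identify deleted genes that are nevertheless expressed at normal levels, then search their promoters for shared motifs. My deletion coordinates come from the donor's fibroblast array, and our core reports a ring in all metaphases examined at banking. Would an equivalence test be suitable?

First get a SNP copy-number array for each line, using DNA from the harvest you sequenced. A gene can only be called compensated if it really had one copy in those cells.

Rings in iPSCs can lose or duplicate large stretches even when the fibroblasts are stable and all spreads contain a ring. Cells can also discard the ring and duplicate the normal homologue. Your deleted genes would then have two copies and look perfectly compensated, making the motif search meaningless.

Compare each array with the donor's, calibrate noise and compression on known regions, and turn segment log2 ratios L into copies with C = 2 × 2^L. Run your equivalence test only where C fits one copy within noise. Exclude intermediate values or model them continuously, and keep gains separate. Two copies with no heterozygosity along chromosome 21 indicate isodisomy.

If you saved no DNA, treat the hits as provisional and repeat with paired DNA and RNA. Don't infer the labels from expression levels, because that makes your test circular.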